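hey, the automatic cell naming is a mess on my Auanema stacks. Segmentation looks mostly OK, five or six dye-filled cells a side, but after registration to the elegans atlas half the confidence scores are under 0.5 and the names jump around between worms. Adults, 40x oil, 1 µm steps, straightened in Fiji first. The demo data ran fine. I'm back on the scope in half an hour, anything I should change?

Most likely it's the atlas, so keep your settings mostly as they are. Five or six cells a side give registration little to work with, and Auanema may differ from elegans in cell positions or in which neurons fill.

This session, add a transmitted light or DIC channel covering the nose through the terminal bulb, pick worms lying on their sides and use 0.5 µm steps. Expose a few stacks for axons. If you have stained elegans handy, image a few identically.

Before you go, check that straightening preserved voxel size and that orientation matches the demo, with no mirroring. If your own elegans also fail, suspect preprocessing or too few landmarks. If they work, hand-label about ten good Auanema as your template, treating the elegans names as provisional. Even a familiar dorsal trio needn't be ASK, ADL, ASI, so anchor on ADL, whose axon should enter the nerve ring laterally and fork.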